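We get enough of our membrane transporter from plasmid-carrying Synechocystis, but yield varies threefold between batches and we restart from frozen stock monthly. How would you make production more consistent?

I would integrate the gene into the chromosome under an inducible promoter, and start every batch from a single frozen bank. The likeliest source of variation is that transporter expression slows growth, so cells with fewer plasmid copies or a damaged insert take over during the month. Since your yield is already adequate, try tightening the process first, as that may be enough.

1. Screen about six clones, sequence the plasmid from a good producer, and freeze 30 to 50 single-use vials in 5 to 8% DMSO at −80 °C.
2. Use one vial per batch, with the same two preculture steps and the same concentration of fresh antibiotic. Never seed from the previous production culture.
3. Fix the vessel, volume, light and aeration. Reasonable starting conditions are 30 °C, 50 µmol photons per square meter per second, buffered BG-11 and an initial OD730 of 0.1. Measure light at the flask, especially with a psbA2 or cpc promoter.
4. Harvest at a fixed density and time of day, chosen from one expression time course.
5. Standardize cell breakage and the ratio of detergent to membrane protein, since extraction alone can cause large differences.

To locate the variation, blot whole cells, membranes and solubilized material from the next three batches against one frozen reference sample. If whole-cell signal is steady, work on the preparation. If it declines with time since thawing, selection against expression is likely, and if it fluctuates randomly, look at light, carbon supply and harvest density. Plotting your existing yields against culture age may answer this today.

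If the spread remains troublesome, move to a neutral site with the nickel-inducible nrsB promoter or a rhamnose system, confirm full segregation, and induce for 24 to 48 hours. Integration may lower the yield, so if you have little to spare, put the inducible cassette on your current plasmid instead. Meanwhile, pooling frozen membranes from several batches will give you uniform starting material.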